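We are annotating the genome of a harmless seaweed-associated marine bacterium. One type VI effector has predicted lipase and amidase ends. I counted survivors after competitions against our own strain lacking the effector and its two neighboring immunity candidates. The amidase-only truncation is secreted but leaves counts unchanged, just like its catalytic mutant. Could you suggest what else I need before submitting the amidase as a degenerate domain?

You need to test it against another species. A producer can withstand its own functional domain even after losing immunity. In that case, active and catalytically dead versions give identical counts, however well they are secreted.

First express the amidase with a periplasmic signal peptide in laboratory E. coli, alongside a secretion-domain control, to check susceptibility.

To test delivery, delete all the attacker's antibacterial effectors, which would otherwise mask the amidase, while keeping immunity and structural genes. Comparing wild-type and secretion-deficient secretomes helps find them. The resulting strain should release Hcp yet kill no more than a secretion-deficient mutant.

Restore the full effector or each truncation, with an empty-vector control, and confirm secretion. Compete these against E. coli and your deletion strain, each carrying neither, either or both candidates, on agar that supports both species. Compare log counts within species.

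Killing of E. coli that only one candidate prevents identifies an active domain and its partner. Few such cases are documented, and E. coli may also resist, so try other prey or conditions before annotating inactivity.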